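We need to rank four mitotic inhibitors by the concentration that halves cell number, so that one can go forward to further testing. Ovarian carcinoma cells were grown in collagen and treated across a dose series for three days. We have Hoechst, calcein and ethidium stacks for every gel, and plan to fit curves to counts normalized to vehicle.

Suppose a gel holds N cells, treatment leaves a fraction f without visible nuclei, and the rest average k DNA pieces each. Counting Hoechst objects gives N(1 − f)k. If f is one half and k is one, cell number appears halved with no cell lost, and ethidium may give no warning. Because f and k can vary by drug and dose, vehicle normalization cannot rescue the ranking.

Measure N directly by segmenting calcein bodies without nuclear seeds and adding ethidium-positive dead cells. Fit those counts, then assign DNA to bodies and report f and the fragmented fraction alongside each curve.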